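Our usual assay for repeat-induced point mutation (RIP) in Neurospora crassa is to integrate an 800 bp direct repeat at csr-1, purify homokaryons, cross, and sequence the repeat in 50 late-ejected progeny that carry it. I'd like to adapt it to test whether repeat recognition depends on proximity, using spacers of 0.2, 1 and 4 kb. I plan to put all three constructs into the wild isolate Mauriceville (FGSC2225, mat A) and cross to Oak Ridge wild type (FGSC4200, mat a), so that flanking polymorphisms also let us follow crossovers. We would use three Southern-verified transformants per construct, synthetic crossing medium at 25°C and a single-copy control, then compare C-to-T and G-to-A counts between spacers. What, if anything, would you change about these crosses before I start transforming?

Let's see, disrupting csr-1 gives cyclosporin resistance, but that and the insertion site are common to all three constructs, so neither should mimic a spacing effect. Extra copies could trigger RIP themselves, but your Southerns cover those. Late spores are enriched for RIP, which is fine when you collect them alike. The spacer is sequence as well as distance, though. If it came from Neurospora, the longer versions would create a second duplication big enough to attract RIP, so its source matters.

Then there's Mauriceville. You've chosen it for its polymorphisms, but what else is it doing? RIP happens in the haploid nuclei after fertilisation and before they fuse, so your repeat would be recognised and mutated in a Mauriceville nucleus, in Mauriceville chromatin. Wild isolates can differ in RIP efficiency, and we can't assume the Oak Ridge partner would make up any shortfall. Nothing you've described establishes how well this host mutates an 800 bp repeat.

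Would that cancel out between spacers? A modest difference might, but if RIP were weak, all three could sit near zero and look as though proximity didn't matter. Your three transformants would share the problem, and the single-copy control should be unmutated anyway. I don't know that Mauriceville is weak, but you'd only find out after all the transforming and sequencing.

And do you need to take that chance? Crossovers happen after the nuclei fuse, so the flanking polymorphisms are equally informative whichever parent carries the construct. Mauriceville could still have some influence as the partner, but the repeat would be in the standard RIP-proficient background.

So I'd swap the parents' roles, putting all three constructs and the single-copy control into Oak Ridge FGSC4200 and crossing to untransformed Mauriceville. Just make sure the spacers have no match in the host genome.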